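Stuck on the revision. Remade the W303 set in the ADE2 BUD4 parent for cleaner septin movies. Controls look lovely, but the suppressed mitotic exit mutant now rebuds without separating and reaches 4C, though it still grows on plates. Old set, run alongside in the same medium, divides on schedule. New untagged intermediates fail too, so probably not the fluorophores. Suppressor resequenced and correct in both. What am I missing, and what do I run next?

You are probably missing a contribution from bud4. Standard W303 carries a frameshifted allele, and functional Bud4 stabilizes septin rings late in division. When mitotic exit signalling is weakened, repairing BUD4 can stop a suppressor from restoring timely division even though septins still clear and the ring constricts. The mechanism is unknown, and not every suppressor is affected. Plate growth can survive this because colonies tolerate slow or occasionally failed cytokinesis.

Less likely is another difference in the new parent, such as SSD1, or an unrecognized modifier or disomy in the old set. ADE2 itself is a poor candidate.

1. Sequence the BUD4 frameshift region in both sets to confirm that they differ.
2. Restore the native frameshift in the new untagged suppressed strain. Don't substitute a deletion, which can itself clear septins where the truncation does not. In parallel, repair BUD4 at its own locus in the old strain. Restored division in the first and failure in the second would settle it. Allow about two to three weeks.
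3. Test two or three transformants of each in one synchronized release under your usual restrictive conditions, alongside wild type, the suppressor alone and the unsuppressed mutant with each allele. Sample every 15 to 20 minutes for three to four hours, scoring DNA content and rebudding. Spot the same strains for growth.
4. Digest fixed late samples with Zymolyase, which you can do now with existing strains. Cells that stay joined have failed cytokinesis, while those that fall apart have a separation defect. Both can read as 4C.
5. Film the septin reporter with Myo1 in suppressed and unsuppressed cells with each allele. Score septins as split, cleared or persistent, since rescued cells may lose them without forming two rings, and score constriction separately. Constriction without a returning 1C peak suggests a later defect in septation or separation.

If swapping BUD4 changes nothing, cross the old and new suppressed strains and score division in about 20 tetrads. A 2:2 pattern points to one modifier, which you can find by sequencing pooled segregants. Check read depth for disomy too.

For the revision, ADE2 strains with the native frameshift should give you clean movies in the original background, or you can image the old set with about 100 mg/l adenine. If the dependence holds, report which steps are rescued with each allele. Don't pair BUD4 movies with the old set's DNA profiles, which could imply complete rescue in cells that never achieved it.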